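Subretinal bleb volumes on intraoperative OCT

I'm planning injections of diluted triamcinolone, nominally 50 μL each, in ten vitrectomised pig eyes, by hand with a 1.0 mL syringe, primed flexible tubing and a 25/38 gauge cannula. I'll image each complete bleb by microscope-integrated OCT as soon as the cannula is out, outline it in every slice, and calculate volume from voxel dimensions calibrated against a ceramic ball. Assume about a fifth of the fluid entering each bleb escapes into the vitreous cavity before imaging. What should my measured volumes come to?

What I am measuring is the space between the lifted retina and the pigment epithelium. That reflects fluid still present, so anything that never left the cannula would look just like fluid that escaped into the vitreous. If 50 μL enters and a fifth escapes, 40 μL remains, but I should check that starting figure.

In a 1.0 mL syringe, 50 μL is only about 3 mm of plunger travel, so a positioning error of 0.2 mm means roughly 3 to 4 μL. That should mostly add scatter across ten eyes. Priming has already filled the dead space. The fine tip does create back pressure, which can store fluid in the tubing and plunger seal, but that fluid follows within seconds if I hold the plunger before withdrawing. To mimic the whole leak, the device would have to fall short by 10 μL consistently. With a bubble-free line, I'd roughly expect a bias of a few microlitres at most. If nothing leaked at all, I should therefore see volumes near 50 μL, and weighing a few shots through the same assembly, at about 50 mg each, would confirm the delivery.

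Could the image itself lose that much? OCT measures optical path, and its lateral scale depends on the eye's optics, but the ball calibration handles both when done under matching conditions. Triamcinolone particles can shadow the floor, yet losing 10 μL over a footprint of roughly 40 mm² would require misplacing it by 0.25 mm throughout. That is unlikely with a dilute suspension and a completely imaged bleb.

I expect the measured volumes to average about 40 μL, or 80% of nominal, with individual blebs scattered several microlitres either side. Any residual delivery shortfall would lower that only slightly, by 0.8 μL for each microlitre not dispensed.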